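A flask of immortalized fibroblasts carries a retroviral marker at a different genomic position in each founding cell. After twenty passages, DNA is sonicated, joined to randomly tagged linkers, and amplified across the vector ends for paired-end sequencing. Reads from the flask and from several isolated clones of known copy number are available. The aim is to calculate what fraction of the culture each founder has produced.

A site's count is its molecules multiplied by their chance of surviving analysis. Those molecules share one flank, so under a 95% identity cutoff, local reference disagreement can drive that chance toward zero. Therefore align with BWA-MEM, filter on mapping quality and exact junctions, and verify that known k-copy clones give k sites near 1/k.

With L equally likely shear lengths, n molecules yield about L(1 − exp(−n/L)) distinct lengths. This plateaus, leaving dominant clones undercounted even after correction. Tags are far more numerous, so divide each site's distinct tags by the sum across sites.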